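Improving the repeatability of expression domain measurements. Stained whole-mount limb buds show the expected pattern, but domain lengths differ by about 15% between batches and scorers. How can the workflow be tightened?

The likeliest source is the judgement of where a graded stain ends, compounded by differences in development time. Have two people measure the same 20 coded images twice. Disagreement on identical images reveals scoring error, while any remaining batch offset points to staging or processing.

1. Define the boundary numerically. In Fiji, draw a wide line along a landmark-defined axis, subtract background from unstained tissue, and measure the width at half-maximal signal. Save this as a macro and run it blind.
2. Match embryos to within one or two somites, and analyse forelimbs and hindlimbs separately, since domains change within hours.
3. Standardize fixation, proteinase K treatment and probe batch. Develop for a fixed time at a fixed temperature, stopping before saturation, which broadens the apparent domain.
4. Postfix and equilibrate everything overnight in the same glycerol concentration to equalize shrinkage.
5. Remove the buds and photograph them flat, dorsal side up, with fixed lighting and magnification. A 20° tilt shortens a length by about 6%, so remount a few to check.
6. Report both absolute length and the fraction of bud length. Include every experimental group in each batch, put batch in the analysis, and treat the embryo as the replicate.

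If the remaining variation still rivals your expected effect, switch to HCR with confocal imaging, which avoids enzymatic saturation and allows measurement in three dimensions.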